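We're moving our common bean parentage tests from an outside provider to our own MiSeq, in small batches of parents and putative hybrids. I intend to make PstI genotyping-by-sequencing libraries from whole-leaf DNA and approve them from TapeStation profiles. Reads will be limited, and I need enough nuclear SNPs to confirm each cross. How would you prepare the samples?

Whatever the sequencer, bean mitochondrial DNA can give these libraries a dominant, dimer-like product around 90 bp. Adapter adjustments leave that template behind.

By default, suspend ground leaf in 800 μl of 100 mM Tris-HCl (pH 8), 50 mM NaCl, 0.5% Triton X-100 and 1% β-mercaptoethanol. Pellet at 200 g for 10 minutes and extract only the pellet. Anneal and extend together at 72°C, using sufficiently long primers. This pairing suppresses the product, though each step's share is uncertain. Review your profiles, then gel-select 200 to 500 bp before loading.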